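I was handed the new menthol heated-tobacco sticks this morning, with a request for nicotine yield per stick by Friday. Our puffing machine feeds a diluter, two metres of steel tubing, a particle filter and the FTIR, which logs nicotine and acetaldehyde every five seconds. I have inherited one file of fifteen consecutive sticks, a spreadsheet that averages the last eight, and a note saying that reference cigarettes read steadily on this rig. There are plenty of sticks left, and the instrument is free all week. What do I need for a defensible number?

Above all, I need to base the yield on the first few sticks through a clean path. Condensate building up in the tubing and filter can absorb nicotine and release it slowly, so successive sticks read lower and later. The last eight could agree nicely and all be too low. The cigarette note doesn't reassure me, since cigarettes may not show the effect.

I'll clean and shorten the tubing and fit a new filter. I'll dilute enough to keep the filter flowing freely, and log the flow, but I can't push nicotine down near the quantification limit, around 1 ppm, or I'll lose its tail.

I don't know how clean the rig was for the inherited file, so I'll run my own twelve-stick pilot. Against stick number, I'll plot yield and lag, meaning nicotine's peak time minus acetaldehyde's. I'll keep sticks from the first onward, probably three or four, stopping before lag grows by more than one five-second interval or yield drops by more than twice the standard deviation of replicate first sticks. That cutoff is untested and evidence on the onset is thin, so my plots must guide me. If timing and recovery hold throughout, I can keep everything.

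Then I'll do several short runs, cleaning between them. Each yield is Y = Q × ∫(C − background) dt, tail included, with Q the total diluted flow and C the diluted mass concentration at the same temperature and pressure. Using peak concentration would only give an upper limit. I'll average within runs, then report the mean and spread across runs, with my cutoff.

Before Friday, I'll confirm that cleaning restores signal and timing, and take air-only puffs to look for carryover. I also want pads analysed by chromatography, because even a new filter can remove nicotine carried in droplets.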